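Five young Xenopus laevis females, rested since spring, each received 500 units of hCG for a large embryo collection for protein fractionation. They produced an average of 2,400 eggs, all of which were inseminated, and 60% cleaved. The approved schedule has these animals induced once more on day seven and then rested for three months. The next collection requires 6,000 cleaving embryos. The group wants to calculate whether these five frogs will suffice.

A rested female's ovary holds oocytes at all stages, and ovulating once does not measurably reduce the number she lays a week later. What may decline is the share that can be fertilised.

Write the first harvest as F × N × p, for F females, N eggs each and cleavage proportion p. This gives 5 × 2,400 × 0.60 = 7,200 embryos. On day seven, F and N stay the same while p is multiplied by a factor r. Taking r = 0.65 gives 39% cleavage and about 4,700 embryos. Simply carrying the first harvest forward would hide a likely shortage.

Solving for the target gives F = 6,000 / (2,400 × 0.39) = 6.4, so seven re-induced females would be needed. Because every egg is already used, extra dishes alone cannot help. Keep the same dishes per female and add two rested animals, which also gives some cover for a failed clutch.

The value of r is cautious and less secure than the constancy of N. Estimate it locally by dividing mean second-session cleavage by mean first-session cleavage across several cycles, with rested females sharing the same sperm as a check.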